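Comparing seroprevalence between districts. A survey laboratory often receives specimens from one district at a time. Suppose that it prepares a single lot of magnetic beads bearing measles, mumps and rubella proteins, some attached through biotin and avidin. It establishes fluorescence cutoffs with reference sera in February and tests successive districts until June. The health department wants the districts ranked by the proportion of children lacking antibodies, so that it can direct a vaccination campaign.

The ranking is valid only if February's cutoffs still mean the same thing in June. Refrigerating the lot does not ensure this. Robust antigens may last two months at 4°C, but less stable ones, notably biotinylated proteins, can drift within weeks. A rising signal turns borderline negatives into positives and makes later districts look better protected. A falling signal does the reverse. Both can occur on one plate, defeating a common scaling factor.

The remedy is to freeze the beads on the day they are coupled. Dispense each region in its normal storage buffer, without glycerol, allowing 500 beads per well plus 25% excess for one run. Store the portions in darkness at −80°C, and never refreeze them.

Experience with freezing covers few proteins, and the six-month allowance is only a working rule. Confirm after a day that frozen and refrigerated portions give matching triplicate serum titrations, and use small fresh couplings for any antigen that disagrees. Rank the districts only once each antigen's control readings have proved steady across all plates.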